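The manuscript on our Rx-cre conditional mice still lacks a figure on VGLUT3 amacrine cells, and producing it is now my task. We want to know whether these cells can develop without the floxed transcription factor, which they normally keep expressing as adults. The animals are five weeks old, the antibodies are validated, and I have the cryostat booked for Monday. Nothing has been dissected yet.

Anyone's first instinct would be to cut dorsoventrally and count VGLUT3 cells per millimeter. I would then be unable to interpret a partial loss. Rx-cre can leave unrecombined patches along that axis even when nasal retina is completely deleted. If a quarter of the cells escaped, about a quarter could remain even though the factor is indispensable.

At dissection I will put a dorsal mark on each eye before lifting it out, and keep left and right in separate tubes. One eye becomes a wholemount stained for the factor. Support for the nasal bias is slim, so I want to see our deletion pattern before embedding its partner.

Assuming nasal retina is clear of protein, Monday's sections will run nasotemporally through the optic disc. The main panel will compare mutant and control nasal fields at the same eccentricity, with temporal fields plotted alongside. An independent marker will confirm any loss.

The last panel will show VGLUT3 co-stained with the factor. Double-positive cells are escapers, and I can claim that the type persists without the protein only if I find cells lacking it.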